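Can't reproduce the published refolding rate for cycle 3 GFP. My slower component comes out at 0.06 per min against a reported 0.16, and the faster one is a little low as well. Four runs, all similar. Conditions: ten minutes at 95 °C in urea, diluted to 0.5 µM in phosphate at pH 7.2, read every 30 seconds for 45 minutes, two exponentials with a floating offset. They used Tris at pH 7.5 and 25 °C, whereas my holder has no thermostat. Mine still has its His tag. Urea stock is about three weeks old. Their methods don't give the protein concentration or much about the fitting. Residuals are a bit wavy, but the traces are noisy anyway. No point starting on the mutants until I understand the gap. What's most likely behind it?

My best bet is that the fit is absorbing a slower third process, probably chromophore maturation, with a cool holder adding to the gap. Purified GFP can apparently contain immature protein that refolds and then slowly oxidises, giving 10 to 20% of the recovery. That would explain the wavy residuals and why the slow component suffers most. At 0.06 per min, 45 minutes covers under three time constants, so rate and floating offset can trade off.

I'll check in this order:

- I'll refit the existing runs cut at 20, 30 and 45 minutes, and average their residuals to see whether the waves persist. A rate that falls as the window grows suggests a tail from maturation or drift. If so, I'll record for three to four hours alongside a native control, sampling every five seconds initially, and fit three exponentials with free rates.
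- I'll measure maturation independently by denaturing with 5 mM dithionite to reduce the chromophore, then diluting into aerated buffer without it. If the reoxidation rate matches the third phase, I'll count only the first two as folding, and repeat this check for each mutant.
- I'll measure the cuvette temperature, then borrow a holder set to 25 °C. Proline-limited folding changes two- to threefold per 10 °C, so being at 20 °C would only bring 0.16 down to about 0.10.
- Old urea and ten minutes at 95 °C both encourage carbamylation. I'll compare fresh urea and five minutes' heating, with 1 mM DTT to protect the cysteines.
- I'll try 0.1 µM protein, and stay there if rate or yield improves, since that implicates aggregation.

The repeats may as well use their Tris at pH 7.5. The His tag is an unlikely cause and can stay. If a gap survives with clean residuals, I'll ask the authors about their fitting and start the mutants against my own cycle 3 control.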